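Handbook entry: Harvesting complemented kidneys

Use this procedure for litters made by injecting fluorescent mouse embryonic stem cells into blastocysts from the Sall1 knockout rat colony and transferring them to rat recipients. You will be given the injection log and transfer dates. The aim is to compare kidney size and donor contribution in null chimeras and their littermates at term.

1. Confirm the host species, because it determines the schedule. Mouse embryos need about 30–40% rat cells in the tail for kidney rescue and then seem unable to outlive E14.5, which forces an E13.5 harvest. This colony uses rat hosts with mouse donors, so that restriction does not apply.
2. Harvest at term as usual, since earlier collection would sacrifice the stage being studied.
3. Genotype every host, because a rescued null can resemble its littermates.
4. Count, weigh and section the kidneys to compare growth and locate the fluorescent cells.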